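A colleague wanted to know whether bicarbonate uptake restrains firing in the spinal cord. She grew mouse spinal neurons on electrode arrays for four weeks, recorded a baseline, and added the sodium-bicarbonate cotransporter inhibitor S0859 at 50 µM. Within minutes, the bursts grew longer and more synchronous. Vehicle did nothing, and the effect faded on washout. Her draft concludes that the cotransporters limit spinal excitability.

The conclusion goes beyond her data. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, and a mature network deprived of that inhibition could burst just like this. Vehicle and washout tie the effect to the compound without identifying its target.

The evidence for this block is limited to hippocampal cultures, so she should check her own cells. In tetrodotoxin, she should puff on 30 µM isoguvacine before, during and after the same treatment, recording whole-cell at several voltages with defined chloride and strongly buffered pH. Fitting I = g(V − E_GABA) gives the conductance g. The fraction blocked is 1 − g_drug/g_baseline, which she should compare with rundown in vehicle.

If conductance falls, she should give sister arrays enough gabazine to match the loss. Similar bursting would mean that receptor block could account for her finding.

To implicate transport, she needs a knockdown or deletion that slows pH recovery, preserves GABA-A conductance and reproduces the bursting. Meanwhile, the draft should say that S0859 altered bursting and that receptor and transporter inhibition have not been distinguished.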